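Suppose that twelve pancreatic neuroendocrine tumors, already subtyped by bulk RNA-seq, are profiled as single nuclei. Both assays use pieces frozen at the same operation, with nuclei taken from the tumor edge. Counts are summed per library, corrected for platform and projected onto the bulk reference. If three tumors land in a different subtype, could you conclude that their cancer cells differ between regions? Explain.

Model answer. Evolution over time or under treatment is the obvious rival explanation, but both pieces come from one operation.

The weakness is that two differently assembled mixtures are being read as measurements of one component. Where a sample is cut, what survives extraction and how much signal each constituent carries can all move an average, even when no constituent has changed.

An edge piece may yield many acinar, stromal and immune nuclei. These could steer its profile toward reference tumors containing similar normal tissue, creating apparent regional subtypes. Such displacement can occur in pheochromocytoma, probably through cell composition. Evidence from other laboratories is mixed, so in the pancreas it remains a possibility to be excluded, and the conclusion is premature.

Rebuild the profiles from neoplastic nuclei only, since including everything does not reliably recreate bulk tissue. Identify them with markers and inferred copy number, sum their raw counts, and repeat the normalization and projection. Compare both constructions with all twelve bulk partners, noting each neoplastic fraction and whether any subtype depends mainly on stromal genes. If admixture is responsible, the three should return toward their partners. Pursue regional differences only where the neoplastic-only call stays discordant and is stable on resampling.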